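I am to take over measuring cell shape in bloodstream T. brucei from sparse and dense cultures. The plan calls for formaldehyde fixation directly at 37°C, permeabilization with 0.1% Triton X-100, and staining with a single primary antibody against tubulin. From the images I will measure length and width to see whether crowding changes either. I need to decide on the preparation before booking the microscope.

I should keep the 37°C fixation as written. The reason to consider changing it would be an antibody target beneath the VSG coat, such as GPI-PLC or ISG-70. Those become undetectable after direct warm fixation, and Triton does not help. For them, or for an unfamiliar target, I would chill, pellet, resuspend and fix at 0°C.

Here my only target is tubulin, and the cells will be permeabilized. Under those conditions it stains equally well after either preparation. That makes it a poor control for the loss of shielded proteins, but I am drawing no conclusions about them. I only need a clear cytoskeleton to trace, so the extra cold steps would gain me no signal.

My effort belongs in treating the cultures alike. I will match fixation times, Triton exposure and imaging settings, include a slide without primary antibody, and code the slides before measuring. I will book the microscope and fix both cultures warm.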